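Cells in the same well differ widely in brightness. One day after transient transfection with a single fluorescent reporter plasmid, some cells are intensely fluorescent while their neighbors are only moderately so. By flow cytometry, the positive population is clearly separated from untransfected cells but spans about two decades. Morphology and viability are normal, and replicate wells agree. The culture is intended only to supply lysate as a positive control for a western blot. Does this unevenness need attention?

No, a spread of about two decades is normal after transient transfection, and you can go ahead with the lysate. Cells take up different amounts of plasmid, deliver different numbers of copies to the nucleus, and start expressing at different times, often depending on when they last divided. Lysis averages all of that out. A clearly separated positive population, healthy cells and agreeing replicates are what a good transfection looks like.

Harvest now if the signal is strong, or at 48 hours if you'd like more protein per cell. For one well of a six-well plate, I would do the following:

- Rinse with cold PBS and lyse in 150 to 200 µL of RIPA buffer with protease inhibitors for 15 to 30 minutes on ice.
- Spin at about 14,000 g for 10 minutes at 4 °C, keep the supernatant, and measure the protein by BCA assay.
- Heat in reducing sample buffer at 95 °C for 5 minutes, and freeze single-use aliquots so that one batch serves for many blots.
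- Prepare untransfected cells the same way, so that you can recognize nonspecific bands.

The likeliest nuisance is too much signal, since an overexpressed reporter can swamp neighboring lanes or give a hollow band with chemiluminescence. Try about 1, 3 and 10 µg of total protein on the first blot, then use the lowest amount that gives a clear band at the exposure your real samples need. Leaving an empty lane beside the control also helps. Most unfused fluorescent proteins run near 27 kDa, while tdTomato is about twice that.

If you are blotting for the reporter itself, check that your antibody recognizes that particular protein. Common anti-GFP antibodies detect EGFP and its yellow and cyan relatives, but generally miss TurboGFP, mNeonGreen and mCherry.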